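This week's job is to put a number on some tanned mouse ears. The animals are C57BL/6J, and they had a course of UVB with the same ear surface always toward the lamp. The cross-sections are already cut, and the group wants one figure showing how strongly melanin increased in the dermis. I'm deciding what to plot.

I need sham-irradiated mice in this figure. The dermis facing away from the lamp can end up paler than normal while the two sides together stay near normal, so using it as my baseline would overstate the response. I'll measure dermal melanin area per millimeter, average by mouse, and plot the exposed side, shaded side and total, each divided by its sham counterpart, with confidence intervals. The paling isn't widely confirmed, so the shaded panel will be my check. I'll claim more dermal pigment overall only if the total climbs.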